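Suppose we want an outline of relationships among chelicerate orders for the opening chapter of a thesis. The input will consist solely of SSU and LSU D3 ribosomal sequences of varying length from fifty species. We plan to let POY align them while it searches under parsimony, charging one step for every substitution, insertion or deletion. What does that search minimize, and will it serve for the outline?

Only sequences enter this search. They descend through substitutions, insertions and deletions, so, assuming parsimony as our criterion, we seek the tree T and alignment A minimizing the event count S(T, A).

Adding morphology would make the score S(T, A) + M(T). Changing M could then change the winning tree and its alignment, which is when fixing structurally aligned sites matters. Here there is no M. Moreover, for chelicerate rRNA alone at equal costs, constrained and unconstrained searches largely agree on relationships among orders. Run the unconstrained search as planned.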